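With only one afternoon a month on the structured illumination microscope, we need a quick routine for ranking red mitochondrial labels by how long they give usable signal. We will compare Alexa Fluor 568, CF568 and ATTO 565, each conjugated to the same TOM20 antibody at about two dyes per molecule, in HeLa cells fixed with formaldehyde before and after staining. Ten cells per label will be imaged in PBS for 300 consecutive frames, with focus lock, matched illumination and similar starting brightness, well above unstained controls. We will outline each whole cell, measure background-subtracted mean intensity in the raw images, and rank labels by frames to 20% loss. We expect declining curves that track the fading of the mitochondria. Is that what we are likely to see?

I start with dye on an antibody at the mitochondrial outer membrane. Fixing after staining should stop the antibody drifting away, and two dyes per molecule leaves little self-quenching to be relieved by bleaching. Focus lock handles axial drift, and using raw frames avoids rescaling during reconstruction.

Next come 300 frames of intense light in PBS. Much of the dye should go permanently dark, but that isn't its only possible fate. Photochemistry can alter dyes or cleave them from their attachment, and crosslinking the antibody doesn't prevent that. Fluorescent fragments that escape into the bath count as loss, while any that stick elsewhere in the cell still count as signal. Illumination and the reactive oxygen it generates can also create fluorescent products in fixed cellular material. But could either source be large enough here to compete with the label? These cells are fixed, permeabilized for antibody staining and sitting in a comparatively enormous volume of PBS. The occasional fragment that comes loose while still fluorescent should mostly be diluted into the bath. The rest of the dye is covalently attached to crosslinked antibody, so there is no sizeable mobile pool to collect elsewhere.

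As for the cell's own fluorescence, it starts far below the staining, and it usually fades under this sort of excitation. It would have to grow substantially to cancel the loss of a bright label, and nothing in the setup suggests that. Even if a tenth of the starting mean were background that never bleached, a 20% fall in the whole cell would correspond to about 22% in the dye. With the same cells, antibody and similar starting brightness, that small offset would be shared by all three labels.

The dark area inside the outline then just scales the mean by a constant, which drops out when I calculate fractional loss. So I expect declining curves that follow mitochondrial bleaching. I would outline whole cells as proposed and rank the labels by frames to 20% loss.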